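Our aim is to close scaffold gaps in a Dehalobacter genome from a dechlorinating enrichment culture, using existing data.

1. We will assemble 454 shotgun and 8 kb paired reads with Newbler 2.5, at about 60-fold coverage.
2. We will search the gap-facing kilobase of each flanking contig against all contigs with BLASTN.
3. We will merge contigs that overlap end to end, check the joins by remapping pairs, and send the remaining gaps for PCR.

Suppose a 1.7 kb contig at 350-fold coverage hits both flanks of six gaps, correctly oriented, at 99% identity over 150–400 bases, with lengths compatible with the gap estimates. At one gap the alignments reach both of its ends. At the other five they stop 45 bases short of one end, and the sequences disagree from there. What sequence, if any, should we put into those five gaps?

Coverage of 350 against a background of 60 suggests about six copies, which matches the six gaps. At 1.7 kb, this looks to me like an insertion sequence that Newbler collapsed into one contig. In an enrichment culture I would consider a more abundant organism or a plasmid, but neither explains correctly oriented matches to both sides of six gaps with suitable spacing. That spacing also argues against tandem copies or large missing segments.

The 45 bases matter because a strict end-to-end rule would close one gap and send five for PCR. Ordinary 454 homopolymer errors would give small indels, and wouldn't make five alignments fail at the same position. Five independently misassembled flanks seem just as unlikely. The simpler reading is that the shared repeat ends there, and the assembler carried the contig 45 bases onward into sequence belonging to just one copy. The single gap with a complete match would be that copy's location.

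I then need to picture where the disagreement lies. Each flanking contig runs from unique sequence into the first few hundred bases of the repeat before reaching the gap. The troublesome tip therefore lies alongside sequence already assembled in the flank, outside the missing stretch. Pasting in the whole contig would risk giving five loci a piece of the sixth, whereas the stretch they actually lack is the repeat's interior, supported by a good overlap on each side.

I'm quite confident of that structure, and less sure of every internal base, since the contig is a consensus and 99% identity leaves room for differences between copies.

I would fill all five gaps with the repeat's interior, joining within the matching overlaps, omitting the 45 bases and keeping each flank's own sequence. During the planned remapping, I would use reads whose mates lie in nearby unique sequence to correct each copy, marking any bases they don't cover as repeat consensus. I don't expect these five gaps to need PCR.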